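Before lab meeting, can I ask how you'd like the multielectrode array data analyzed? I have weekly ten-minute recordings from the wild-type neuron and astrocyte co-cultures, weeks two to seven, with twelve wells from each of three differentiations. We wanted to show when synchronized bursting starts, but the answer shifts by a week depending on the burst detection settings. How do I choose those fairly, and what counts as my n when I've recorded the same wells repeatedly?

Your n is three differentiations. Wells are technical replicates, and weeks are repeated measurements of those wells. For the settings, fix one definition, apply it everywhere, and show how much the alternatives move the answer.

1. Keep spike detection constant, typically at 5.5 to 6 times the noise, counting electrodes as active at five spikes per minute.
2. Start with bursts of at least five spikes no more than 100 ms apart, and network bursts involving at least a quarter to a third of active electrodes. Check this against a dozen rasters with the ages hidden, then lock it.
3. Define onset as the first of two consecutive weeks above a set rate, such as one network burst per minute. Keep wells that never qualify as "not reached", and flag those first crossing at week seven.
4. Rerun with looser and stricter settings, and plot the spike time tiling coefficient, which measures synchrony without detecting bursts.
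5. If you need statistics, use a mixed model with week as a fixed effect and wells nested within differentiation.

For lab meeting, show the fraction of wells bursting each week, one line per differentiation, with example rasters. A one-week shift is only one sampling interval, so report onset as a window. To narrow it next time, record two or three times weekly around then, always at the same interval after feeding.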